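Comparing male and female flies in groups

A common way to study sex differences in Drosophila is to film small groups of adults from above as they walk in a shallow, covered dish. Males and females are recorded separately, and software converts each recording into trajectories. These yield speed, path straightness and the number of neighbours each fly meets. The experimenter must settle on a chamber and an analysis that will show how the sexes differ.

Give both sexes 3 mm of internal height. Flies still walk at 2 mm, but their locomotion changes, roughly half again as much in females, probably because they are larger. Identical chambers can therefore create a sex difference. Do not shave the gap to an untested 2.5 mm to prevent identity swaps. Instead, average over each single-sex video, which largely absorbs swaps, and count it as one observation. Report edge and centre separately, since pooling hides some effects. Even 3 mm is not proven harmless, so pilot a second height for unusually large flies.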